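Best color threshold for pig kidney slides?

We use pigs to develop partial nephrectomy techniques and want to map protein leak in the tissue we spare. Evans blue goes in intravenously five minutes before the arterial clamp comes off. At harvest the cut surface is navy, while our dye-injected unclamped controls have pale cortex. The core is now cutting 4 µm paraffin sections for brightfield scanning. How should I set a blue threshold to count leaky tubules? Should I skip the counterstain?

**Accepted answer**

Ask the core for albumin immunohistochemistry and count that signal. Even a navy kidney can yield thin paraffin sections with no visible dye in the tubules, with or without counterstain. Vessels stay blue, so your threshold would seem to work while mostly measuring blood.

Use an antibody validated for pig albumin, with peroxidase and DAB detection. Titrate until the unclamped controls show just light staining in vessels and small tubular droplets. Quench endogenous peroxidase and include no-primary and DAB-only slides from injured kidneys, because trapped red cells and heme casts can turn brown without antibody.

Then report, zone by zone, the percentage of tubules with brown lumens or diffuse brown cytoplasm, ignoring vessels and reabsorption droplets.

Your injection is still useful. The navy surface documents overall leak, and blue red cells on a neighboring unstained slide show where blood entered after unclamping.

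Support for this is thin and comes from rats, so view that pair of slides from a few pigs first. Brown tubules that are colorless next door would confirm the problem.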